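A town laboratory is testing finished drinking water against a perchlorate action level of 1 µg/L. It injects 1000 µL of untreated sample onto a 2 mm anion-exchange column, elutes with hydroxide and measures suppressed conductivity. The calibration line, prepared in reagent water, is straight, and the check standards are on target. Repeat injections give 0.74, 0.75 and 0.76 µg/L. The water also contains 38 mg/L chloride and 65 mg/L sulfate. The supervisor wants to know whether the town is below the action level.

Start with a clean standard. Its peak area is A = kVC, where V is injection volume, C is concentration and k is the detector's response factor.

This sample also delivers over 100,000 times more chloride and sulfate than perchlorate by mass. Their tail distorts the small peak, leaving only a fraction R to be integrated, so A = RkVC. Raising V loads more salt, and lowering C leaves a smaller peak to distinguish. Both reduce R, which may be only about 0.5–0.7 here.

Calibration reports M = A/(kV) = RC. Replicates share the same R, and clean checks have R = 1, so neither reveals the loss.

To isolate R, spike similar perchlorate-free water at 1 µg/L and inject it alongside an equal clean standard. Since k, V and C cancel, R = spiked area / standard area. Measure this yourself, because laboratories' results are mixed.

It follows that C ≈ M/R. The reading of 0.75 µg/L implies an exceedance whenever R is below 0.75. In that case, report a probable exceedance and confirm it by mass spectrometry or matrix-matched calibration.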